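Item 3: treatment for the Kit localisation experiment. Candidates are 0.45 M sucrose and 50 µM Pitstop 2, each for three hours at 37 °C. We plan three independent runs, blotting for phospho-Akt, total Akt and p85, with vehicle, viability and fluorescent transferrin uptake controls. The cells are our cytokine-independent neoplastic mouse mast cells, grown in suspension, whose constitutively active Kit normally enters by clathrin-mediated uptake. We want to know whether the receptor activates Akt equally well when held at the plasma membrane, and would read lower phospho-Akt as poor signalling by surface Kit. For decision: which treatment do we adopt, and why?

Your Kit is made in the endoplasmic reticulum, matures through the Golgi, reaches the surface and is then removed by clathrin. Closing that last route only holds it at the membrane if it has no other way out. An active receptor can also enter by clathrin-independent uptake, which may deliver it to lysosomes for destruction, and three hours is long enough to lose much of the mature pool. Phospho-Akt would then fall because there was less Kit, and you would read that as poor signalling from the surface.

Results on this loss differ between laboratories, so it is a risk rather than a certainty, but none of your controls would reveal it. Transferrin reports that the clathrin route is blocked, without telling you where Kit went instead. Total Akt and p85 could stay level while the receptor disappeared, and the cells could remain viable throughout. Three runs would simply reproduce the ambiguity, as could agreement between the two treatments, since both close the same route. Variation in ligand supply is not a concern, because this Kit is constitutively active and the cells need no cytokine.

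Further along, between receptor and Akt, the candidates do differ. Sucrose at 0.45 M more than doubles the osmolarity, shrinking cells and provoking stress responses that can alter Akt phosphorylation wherever Kit sits. Pitstop 2 avoids that shock, although it has off-target effects of its own. These include inhibiting some clathrin-independent uptake, but you cannot assume that it closes every alternative for Kit.

I would adopt Pitstop 2, conditional on one pilot against vehicle that follows the receptor at zero, one and three hours, using surface staining by flow cytometry and a blot for mature and immature Kit. If surface Kit rises and mature Kit is preserved, do the three runs at the earliest time that is true, and treat lower phospho-Akt as consistent with weaker surface signalling. If Kit is lost or fails to accumulate at the surface, drop the treatment for this question, because it has not produced the condition you want to test.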